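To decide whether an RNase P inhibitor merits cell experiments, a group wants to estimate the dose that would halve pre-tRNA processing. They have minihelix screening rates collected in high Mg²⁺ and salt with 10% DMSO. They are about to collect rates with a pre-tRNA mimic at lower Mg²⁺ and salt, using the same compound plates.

First titrate DMSO from 0 to 10% in the mimic reaction, measuring S = vehicle rate / solvent-free rate.

Each observed rate equals solvent-free rate × S × F, where F is the fraction the compound spares in that solvent. Dividing by vehicle leaves F, hiding even a collapsed S.

S can stay near one at 30% DMSO under minihelix conditions, but only to about 2% under mimic conditions. Therefore, expect 10% to inhibit, although evidence covers few enzymes. If it does, concentrate stocks or dissolve solid in PEG 200, rechecking solubility and S before estimating doses.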